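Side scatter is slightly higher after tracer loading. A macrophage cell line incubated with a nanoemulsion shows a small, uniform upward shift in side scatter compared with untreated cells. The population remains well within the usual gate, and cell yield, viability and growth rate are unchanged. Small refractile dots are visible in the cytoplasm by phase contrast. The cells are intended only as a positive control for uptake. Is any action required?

No action is needed. A small, uniform rise in side scatter is expected when macrophages take up nanoemulsion, because droplets collect in vesicles that scatter light. Those vesicles are very likely your refractile dots, and unchanged yield, viability and growth indicate that the load is well tolerated.

Go ahead and use the cells as your positive control. For consistency between runs:

- Keep the dose, incubation time, cell density and cytometer settings the same.
- Wash about three times before measuring uptake, so free emulsion does not contribute.
- Note the ratio of median side scatter in loaded and untreated cells, which makes a handy check on each batch. Use the tracer's own signal for the actual amount taken up.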